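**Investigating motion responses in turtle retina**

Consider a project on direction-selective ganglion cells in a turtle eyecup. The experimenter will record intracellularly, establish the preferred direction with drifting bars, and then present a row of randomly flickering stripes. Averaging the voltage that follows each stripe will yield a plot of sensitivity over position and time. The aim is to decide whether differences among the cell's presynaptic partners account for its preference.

Such a plot is suited to detecting a gradient in excitatory center kinetics, which appears as a tilt. A lack of tilt says much less. In feedforward models of ON ganglion cells, inputs that differ in center size confer almost as much selectivity as inputs that differ in speed, yet leave no distinctive trace in the plot. Surround differences and inhibitory differences also go unmarked. The same possibility should be checked in turtle.

The more informative procedure examines inputs one at a time.

1. Image glutamate release in regions small enough to avoid merging terminals.
2. In a few cells, record inputs from both ends of the preferred axis during stripes and flashes. Confirm that differences can be resolved against repeat variability.
3. Map each input with stripes perpendicular to that axis until split-half estimates agree.
4. Extract the time course at the central position and the spatial profile at the peak.
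5. Regress width, surround and kinetics against position, accounting for cell and animal.

Judge whether the inputs differ from these regressions, even when the ganglion cell's plot is perfectly upright.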